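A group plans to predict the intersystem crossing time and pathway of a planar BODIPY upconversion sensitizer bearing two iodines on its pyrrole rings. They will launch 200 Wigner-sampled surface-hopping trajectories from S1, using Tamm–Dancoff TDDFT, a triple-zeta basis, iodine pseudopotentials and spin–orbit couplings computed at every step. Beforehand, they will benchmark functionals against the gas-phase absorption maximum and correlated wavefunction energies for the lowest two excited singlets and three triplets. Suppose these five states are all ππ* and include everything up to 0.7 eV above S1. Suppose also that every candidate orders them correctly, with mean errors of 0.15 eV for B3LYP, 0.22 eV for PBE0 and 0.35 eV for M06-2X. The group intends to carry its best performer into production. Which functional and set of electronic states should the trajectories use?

Intersystem crossing depends on energy gaps and spin–orbit couplings at the geometries a molecule visits. The Tamm–Dancoff approximation reduces trouble from triplet instabilities, the basis is reasonable, and suitable iodine pseudopotentials can capture the relativistic effects. Two hundred trajectories should resolve a dominant pathway. My concern is how much of that pathway the benchmark has tested.

All five states are ππ*, and coupling between such states is weak in a planar molecule. Iodine becomes especially effective when distortion mixes in states involving its lone pairs or the carbon–iodine σ* orbitals. None of those was benchmarked. Does lying more than 0.7 eV above S1 make them irrelevant? That would be reassuring for surfaces running parallel to S1, but a σ* state drops steeply as its bond lengthens. Wigner sampling and subsequent motion will stretch and bend these bonds, and a strongly coupled state can influence crossing without being appreciably populated.

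This also weakens the functional ranking. B3LYP, with only 20% exact exchange, tends to put states with charge-transfer character too low, and could bring iodine-centered states into reach too readily. Trajectories might then cross too fast or break a bond spuriously. Keeping only five states could instead omit a real route. Either failure is compatible with a mean error of 0.15 eV for the ππ* states. Meanwhile, the larger error of M06-2X would matter little if it were mostly a common shift, although the averages cannot tell me whether it is.

I would therefore hold production for one extension of the benchmark, comparing all three functionals with the correlated method along carbon–iodine stretching and out-of-plane bending, with higher roots included. The trajectories should use whichever best reproduces the gaps from S1 and the crossings there, with the original five states plus every lone-pair or σ* state that approaches or mixes strongly. I tentatively expect M06-2X to benefit from its greater exact exchange, but I am much surer that the present numbers do not justify committing to B3LYP and five states.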